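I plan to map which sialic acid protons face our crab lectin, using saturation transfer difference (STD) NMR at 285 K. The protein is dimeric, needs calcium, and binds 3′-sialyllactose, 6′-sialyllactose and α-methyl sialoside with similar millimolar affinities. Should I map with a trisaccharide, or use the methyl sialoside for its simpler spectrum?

Whenever a ligand is shortened, I ask how the discarded part was judged unnecessary, because assays with an added requirement miss real activity. The biotin-tagging enzyme AirID looks dead in a self-labelling test, possibly for want of accessible lysines. Likewise, STD needs resolved protons near the protein, so it can overlook a galactose that binding depends on.

That would matter if STD silence were your grounds for dropping galactose. But your lectin binds both linkages and the lone sugar comparably, which is exactly the evidence that sialic acid suffices.

Use the methyl sialoside. Start with 1–2 mM ligand, 25–50 µM protein and 2 s saturation in your calcium-containing buffer, and calculate (Ioff − Ion)/Ioff for each resolved proton.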